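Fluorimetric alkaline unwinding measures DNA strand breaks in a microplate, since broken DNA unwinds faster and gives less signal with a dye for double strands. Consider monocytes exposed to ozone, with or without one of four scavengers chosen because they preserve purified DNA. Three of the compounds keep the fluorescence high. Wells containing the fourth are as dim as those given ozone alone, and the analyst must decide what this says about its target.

Nothing can be decided until unexposed monocytes have received that compound at the same concentration, duration and temperature. Compare them with buffer, solvent and positive controls. A scavenger that preserves purified DNA may break DNA inside cells, concealing its protection. Carboxy-PTIO alone can produce roughly 60% damage in lymphocyte comet assays, with plasma exposure adding nothing. Findings vary, and it appears harmless or protective in some other cells and assays, so test your own system. If the scavenger-only wells are dim or absent, record the target's role as undetermined.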